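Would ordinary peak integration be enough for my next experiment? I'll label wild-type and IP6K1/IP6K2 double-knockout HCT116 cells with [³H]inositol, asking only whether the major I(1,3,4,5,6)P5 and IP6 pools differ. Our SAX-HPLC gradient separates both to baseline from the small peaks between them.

Yes, it would. Extra care is needed when quantifying 5PP-IP4, because its peak retains unidentified material in this knockout while a minor IP5 neighbor increases. Your two targets resolve from both small peaks, so those counts never enter your measurement.

Locate the major IP5 and IP6 with standards, integrate each, subtract counting background, and divide by lipid counts. Then express knockout values relative to wild type across independent cultures. Go ahead with that direct comparison, with no remnant correction.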